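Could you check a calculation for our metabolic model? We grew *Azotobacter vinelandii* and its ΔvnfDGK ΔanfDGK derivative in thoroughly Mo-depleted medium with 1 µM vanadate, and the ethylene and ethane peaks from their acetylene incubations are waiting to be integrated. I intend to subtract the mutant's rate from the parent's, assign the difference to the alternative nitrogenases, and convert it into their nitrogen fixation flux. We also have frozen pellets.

That subtraction may give roughly zero even if the parent depends heavily on its vanadium enzyme. Expect both strains to make around 1.5–2 nmol ethylene/min/mL at OD600 1, each with roughly 0.6% ethane. The mutant builds up abundant NifDK, plausibly carrying FeV-co, so it cannot represent the contribution of the parent's much smaller NifDK pool.

1. Integrate both gases for each strain, subtracting only cell-free blanks.
2. Verify the deletions by PCR, and blot the pellets for NifDK, VnfK and VnfG. Ethane alone cannot assign activity to a protein.
3. Measure cellular Mo by ICP-MS. Multiply pmol per mL at OD600 1 by 0.2 to estimate the rate that leftover Mo could support.
4. Assay a ΔnifDK strain to see what the alternative enzymes can do alone, remembering that it too may compensate.
5. Constrain nitrogen flux with ¹⁵N₂ incorporation, because matching ethylene rates need not mean matching N₂ fixation.

Mark FeV-co loading as provisional in the model. Establishing it would take vanadium-free cultures and analysis of purified NifDK.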